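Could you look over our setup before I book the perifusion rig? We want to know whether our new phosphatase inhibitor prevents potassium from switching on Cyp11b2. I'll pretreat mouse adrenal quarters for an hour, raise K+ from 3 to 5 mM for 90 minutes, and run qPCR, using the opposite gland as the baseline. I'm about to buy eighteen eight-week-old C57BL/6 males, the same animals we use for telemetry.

That potassium step roughly doubles Cyp11b2 in adrenal pieces from female mice, but gives no detectable rise in those from males. Change your order to females, or your inhibitor may have nothing to prevent.

Put them on a diet below 0.02% potassium the night before. That belongs to the working recipe, though it has not been shown to be essential. Run vehicle first, and add your inhibitor once you see about twofold induction. The male evidence is limited, so if you need males, pilot them beside females before committing.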